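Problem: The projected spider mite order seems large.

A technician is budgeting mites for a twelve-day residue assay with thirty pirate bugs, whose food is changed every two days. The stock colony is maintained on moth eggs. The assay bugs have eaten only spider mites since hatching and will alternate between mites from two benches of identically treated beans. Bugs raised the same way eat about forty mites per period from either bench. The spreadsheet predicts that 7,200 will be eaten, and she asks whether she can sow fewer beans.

A predator's appetite for poor prey depends on what else it has recently eaten. Rich meals every other two-day period can cut feeding in the gaps to about a third, apparently because reserves carry the bug through. These assay bugs never receive the colony's moth eggs, however, and both benches supply equivalent prey. Their baseline therefore applies unchanged.

Keep the ordinary calculation of 30 bugs × 6 periods × 40 mites, which gives 7,200. Sow enough beans to cover that number, a surplus at every feeding, and the predator-free control dishes.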